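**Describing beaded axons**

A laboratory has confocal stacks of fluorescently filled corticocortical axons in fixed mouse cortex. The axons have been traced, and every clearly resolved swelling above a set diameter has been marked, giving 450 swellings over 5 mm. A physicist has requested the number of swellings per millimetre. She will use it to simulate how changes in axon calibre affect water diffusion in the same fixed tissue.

A hasty analyst might discount the swellings that probably lack synapses, and so hand the physicist axons that are too smooth. Her simulation concerns shape. A widening belongs in it whether or not it releases transmitter, and a cytosolic fill shows that shape directly.

Correction becomes necessary when swellings stand in for presynaptic sites, because some have no synapse and some synapses lie on the shaft. Laboratories report differing sizes for those errors, so anyone reusing these data to count synapses should check both by electron microscopy. No such inference is being made here, and the ordinary calculation is right.

Confirm the image scale, proofread the tracings, and make sure that length was measured along each axon in three dimensions. Then divide the count by the length: 450 over 5 mm gives 90 swellings per millimetre. Estimate uncertainty by resampling axons, or animals if there are several. Report the value as varicosity density, together with the diameter criterion, optical resolution and fixation conditions.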